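A weak bacterial extract is easily taken as a sign that the cells needed more sonication. Yet at about twice the optimal energy, the extract makes less protein, possibly because harsh disruption releases interfering debris and nucleic acids. More sonication would be the wrong correction.

Bacteria making the fluorescent protein smURFP set a similar trap. Strong induction leaves most chains without their pigment, probably because synthesis outruns the pigment supply, whereas a tenth as much inducer leaves most of them loaded. The mechanisms differ, but both preparations improve when the operator eases off.

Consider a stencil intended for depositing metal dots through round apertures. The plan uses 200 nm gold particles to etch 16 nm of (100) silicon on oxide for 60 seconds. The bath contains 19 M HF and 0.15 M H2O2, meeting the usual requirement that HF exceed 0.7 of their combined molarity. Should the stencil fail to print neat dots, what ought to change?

The recipe satisfies a ratio, but the reagent powering the reaction has never been tried at a lower level. Past an optimum, extra input tends to feed unwanted outcomes. Here peroxide corresponds to sonication energy or inducer, and aperture shape to product quality. Reading bad dots as incomplete etching would prompt a still stronger bath.

In ultrathin silicon, 0.15 M peroxide already sends large particles sideways, leaving slits less than 10 nm wide and sometimes micrometres long. The likely reason is that oxidant remains plentiful after the oxide has blocked the way down. An extract can be partly rescued afterwards, but a slit is permanent.

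Start again on a new chip, with about 20 mM peroxide and unchanged HF. Mix water, 49% HF and 30% H2O2 freshly at 160:320:1 by volume, and apply 10–20 µL for 60 seconds under full HF precautions. Stopping at 40 or 80 mM does not reliably give round pores. Accept the bath when wide SEM fields are free of slits and the oxide undercuts beneath the openings are circular.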